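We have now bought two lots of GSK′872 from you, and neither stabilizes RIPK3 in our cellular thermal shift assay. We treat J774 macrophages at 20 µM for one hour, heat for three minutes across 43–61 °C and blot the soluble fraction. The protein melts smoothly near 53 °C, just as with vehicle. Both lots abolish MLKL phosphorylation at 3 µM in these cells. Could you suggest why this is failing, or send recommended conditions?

Your result is expected: GSK′872 binds RIPK3 but generally doesn't measurably stabilize the endogenous protein in cells, so it is unsuitable as a positive control here. The reason is unknown. Both lots block MLKL phosphorylation, so the compound is active and entering your cells, and your temperature range brackets the melt well.

To show binding, we suggest about 10 µg purified mouse RIPK3 kinase domain in 25 µL with SYPRO Orange. Heat from 25 to 80 °C at 1 °C per minute, comparing 30 µM GSK′872 with matched DMSO.

For evidence in cells, we would switch to NanoBRET or competition with an ATP-site probe, keeping your phospho-MLKL result as functional support. Flat cellular curves for other compounds are uninformative unless another RIPK3 ligand reproducibly gives a shift.

If you need to exclude a small shift in J774s, we would make just one attempt:

1. Keep compound in all washes and the heating buffer, since it can dissociate.
2. Use 1 °C steps from 50 to 57 °C in triplicate, with vehicle on the same gel. If it shifts, try 0.1 to 30 µM at about 55 °C.
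3. Include 3 µM for 30 minutes, since higher concentrations can drive RIPK3 into apoptotic complexes. Check unheated samples for loss of soluble RIPK3.
4. Treat cleared lysate directly for 30 minutes before heating, as a shift here would point to washout or complex formation in intact cells.

A third lot is very unlikely to change the result.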